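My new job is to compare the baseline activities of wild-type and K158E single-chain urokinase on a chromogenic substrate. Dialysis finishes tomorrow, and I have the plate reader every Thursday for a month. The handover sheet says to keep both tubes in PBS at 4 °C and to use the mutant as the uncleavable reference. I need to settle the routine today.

That month without inhibitor matters for the mutant too. K158E resists plasmin, but urokinase apparently still cuts after Glu158, and a little two-chain product would pass for intrinsic activity. Tomorrow I will put both stocks in 10 mM benzamidine. Each Thursday I will remove it from one aliquot of each by size exclusion, read rates straight away, and discard the excess. The evidence is slim and lasting protection is not established, so I will also take a baseline tomorrow and remake any stock whose activity later exceeds it beyond replicate error.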